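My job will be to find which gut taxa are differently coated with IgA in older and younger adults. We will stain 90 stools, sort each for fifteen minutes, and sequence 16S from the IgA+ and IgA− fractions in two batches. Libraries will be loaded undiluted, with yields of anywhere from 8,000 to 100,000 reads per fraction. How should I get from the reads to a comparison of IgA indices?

Each value will contrast two measurements, one of which may be made far more thoroughly than the other. If an irrelevant property leaks into a score, whichever group has more of it gets a shifted result. I think of listeners asked whether a tone rises or falls. They answer partly by how high it sounds overall, and randomising the starting pitch doesn't stop them.

For overall pitch, I should read the ratio of raw depths within a pair. Rare taxa might look enriched in the deeper fraction, perhaps because denoising drops them from the shallower one, though nobody has established that. I could invent an age effect or bury a true one.

I'll rarefy to 5,000 reads, but the original imbalance can still affect the index afterwards. So first I'll record log2(IgA+ reads / IgA− reads) and plot it by age group and batch. I'll test it and batch by PERMANOVA on Euclidean distances between index profiles, then test group after both, permuting within batches. Each taxon gets index ~ age group + imbalance + batch + sex, with false discovery control, reported alongside the fit without imbalance. If the groups hardly overlap in imbalance, I'll ask for resequencing to comparable depths.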